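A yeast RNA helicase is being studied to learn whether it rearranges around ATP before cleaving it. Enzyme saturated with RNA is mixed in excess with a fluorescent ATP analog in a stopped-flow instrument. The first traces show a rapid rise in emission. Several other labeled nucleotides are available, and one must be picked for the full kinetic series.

The right choice follows from how the signal arises. Let f be the fraction of nucleotide bound and ΔF its enhancement over free nucleotide. Fast triphosphate binding raises the signal to fT × ΔFT. The reaction ends with diphosphate, at fD × ΔFD. The slow phase spans the difference:

Amplitude ≈ fD × ΔFD − fT × ΔFT.

If a rearrangement is followed by fast cleavage and release, its rise and the drop from departing product share one observed rate. They cancel when fD/fT = ΔFT/ΔFD. Even a doubled enhancement disappears if occupancy halves. Brightness, Km and triphosphate affinity cannot predict this, because fD ≈ [E]/([E] + Kd) depends on the diphosphate's Kd. Keeping 90% bound takes enzyme at nine times that Kd. The procedure follows.

1. Mix each candidate's diphosphate with helicase-RNA complex, fit kobs = kon[diphosphate] + koff, and calculate Kd = koff/kon. Confirm the imprecise intercept with an unlabeled ADP chase.
2. Calculate fD from the enzyme concentration after mixing. Rapid dissociation is harmless if rebinding maintains occupancy.
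3. Take the best-retained analog whose triphosphate is hydrolyzed and binds several times faster than the next step. Use saturating RNA and as much enzyme as practical, at least four- to fivefold over nucleotide.
4. Repeat the mixing with diphosphate. Equal final signals support a common product complex.
5. Time cleavage by quench-flow and phosphate release with a biosensor. If both match the slow phase, either cleavage or something earlier could be limiting.
6. Separate these possibilities with identically labeled ATPγS, verified to remain essentially uncleaved during the trace. A surviving phase supports rearrangement before cleavage. Its rate should plateau with enzyme concentration, and it should persist with a single-isomer label.

Labels may also sense different motions, and the rates belong to the analog used. If no product is retained, model release explicitly, since a flat trace cannot exclude a step. If release is what you want to watch, this selection rule does not apply.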